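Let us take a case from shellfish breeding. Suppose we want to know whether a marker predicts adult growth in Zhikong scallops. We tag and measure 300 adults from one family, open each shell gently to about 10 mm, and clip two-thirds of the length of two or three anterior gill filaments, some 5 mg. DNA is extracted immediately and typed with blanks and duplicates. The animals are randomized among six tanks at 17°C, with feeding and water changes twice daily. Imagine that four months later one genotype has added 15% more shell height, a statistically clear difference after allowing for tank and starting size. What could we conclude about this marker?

The obvious reading is that the marker predicts adult shell growth in this family. We typed the animals before the growth occurred, randomized them among tanks and allowed for starting size, so neither a favourable tank nor a head start explains the difference. Using one family also avoids mistaking differences between stocks for an effect associated with the marker.

We might wonder whether the biopsy could undo this. If opening the shell and clipping the gill killed many scallops, we would be measuring only the survivors. But to create a 15% difference, those losses would have to be substantial and would have to remove fast or slow growers unevenly between genotypes. Otherwise they would merely reduce our sample size.

Little here points that way. Scallops gape naturally, and a gentle opening of 10 mm is modest for an adult. The 5 mg we take comes from two or three filaments among many hundreds, leaving feeding and respiratory capacity essentially intact, and 17°C is a comfortable temperature for this species. Every animal also receives the same treatment before anyone knows its genotype, so rougher handling cannot have been directed at one group. We would expect few deaths from the procedure, and any brief check to growth would be shared and small against four months of feeding.

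The obvious reading therefore holds. Among these siblings and under these conditions, the marker predicts growth, with the favourable genotype adding about 15% more shell height. Because siblings share long stretches of chromosome, the marker may simply be linked to the responsible variant, and its value in other families would be the next thing to establish. Within this family, we have a useful candidate for marker-assisted selection.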